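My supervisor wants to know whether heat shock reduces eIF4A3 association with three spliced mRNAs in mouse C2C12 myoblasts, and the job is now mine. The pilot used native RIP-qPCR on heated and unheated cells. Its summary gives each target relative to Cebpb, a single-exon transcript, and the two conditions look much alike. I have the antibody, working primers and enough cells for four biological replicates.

Before repeating anything, I should question that denominator. Splicing deposits the exon junction complex, but human eIF4A3 and Casc3 still crosslink above control to single-exon RNAs as a class. If Cebpb is bound here, dividing by it understates enrichment. Worse, if heat halved binding to both Cebpb and a target, their ratio wouldn't move. Each amplicon needs its own measured background.

1. I'll divide every heated and unheated lysate into input, eIF4A3 IP and control IP, using equal amounts of specific antibody and matched IgG. This is the change that matters most.
2. I'll assay the targets, Cebpb and another intronless mRNA in all three fractions. No-RT wells are essential because single-exon primers also amplify genomic DNA. An intron won't serve as a substitute negative, since poorly spliced introns are bound too.
3. I'll compute percent input = 100 × f × 2^(Cq_input − Cq_IP), where f is the input volume divided by the lysate volume in one IP. Each condition gets its own input, since heat changes RNA abundance.
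4. I'll divide specific recovery by IgG recovery for each amplicon, show both numbers, and compare log ratios across replicates.
5. Wherever IgG is below the quantification limit, I'll use that limit and write "at least" before the enrichment. Tiny denominators are unstable, so I'll compare targets by percent input.
6. Any target-to-Cebpb ratio I keep will be called a preference for spliced RNA.
7. I'll repeat the IP after a knockdown confirmed by western blot, again with separate inputs. IgG can't expose cross-reactivity of my antibody, so I need to see specific recovery fall.

The pilot may yet hold up. Labs get mixed results with intronless RNAs, and human crosslinking doesn't tell me the size of any bias in native mouse RIP. Cebpb counts as negative only if it is close to IgG and insensitive to knockdown.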